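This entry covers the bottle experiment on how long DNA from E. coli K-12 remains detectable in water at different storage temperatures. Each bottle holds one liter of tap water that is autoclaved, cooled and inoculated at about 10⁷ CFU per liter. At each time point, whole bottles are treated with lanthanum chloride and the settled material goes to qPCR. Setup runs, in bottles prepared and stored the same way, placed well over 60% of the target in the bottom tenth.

Use the established lanthanum procedure unchanged. Capture can collapse when a recipe developed in autoclaved tap water is applied to non-autoclaved tap water, probably because of insufficient alkalinity, and that situation calls for 20 mM sodium bicarbonate beforehand. Here every experimental bottle contains autoclaved water, just as the setup bottles did, so their results apply and no supplement is needed.

1. Add 2 mL of 100 mM lanthanum chloride to the liter. This gives the 0.2 mM dose already shown to work in these bottles.
2. Mix for 20 minutes, so that the cells meet the forming flocs.
3. Leave the bottle undisturbed for 60 minutes. Use the same timing throughout so that differences in settling are not mistaken for temperature effects.
4. Gently remove the upper 900 mL and save a portion. Disturbing the bottom loses captured cells, and the saved liquid shows how much target stayed suspended.
5. Record the remaining volume and homogenize it before extraction, because the cells are unevenly distributed in settled material.
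6. Run qPCR on both phases, since the appearance of the flocs does not show what they contain. Multiply each concentration by its phase volume to obtain total copies.
7. Calculate percent capture as 100 × floc copies / (floc copies + supernatant copies). A result above 60% is satisfactory, while one near 10% only reflects the volume kept.
8. Record capture as undetermined if either phase is negative, because a nondetect is not a measured zero. This becomes more likely as the target declines. If the procedure needs checking, use a separate bottle spiked at 10⁶-10⁷ CFU per liter.
9. Compare a processed spike with a directly extracted one before reporting absolute numbers. The ratio between phases does not account for extraction losses, and the resulting correction applies only to this organism.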